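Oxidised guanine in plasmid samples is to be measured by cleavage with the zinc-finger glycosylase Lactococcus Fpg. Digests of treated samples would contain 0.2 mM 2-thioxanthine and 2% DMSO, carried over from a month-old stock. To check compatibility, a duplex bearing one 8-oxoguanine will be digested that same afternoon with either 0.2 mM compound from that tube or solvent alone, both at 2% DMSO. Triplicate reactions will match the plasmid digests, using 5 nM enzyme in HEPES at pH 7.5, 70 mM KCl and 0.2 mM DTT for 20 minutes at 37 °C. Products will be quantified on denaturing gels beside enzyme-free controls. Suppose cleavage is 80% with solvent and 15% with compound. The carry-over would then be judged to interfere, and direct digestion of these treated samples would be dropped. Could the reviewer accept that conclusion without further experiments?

A fall from 80% to 15% cleavage is far more than I would expect from pipetting or band measurement across triplicates. Could the product band be faint even though the enzyme had worked normally? Cleavage is a fraction of the DNA in each lane, so uneven loading cancels, and a small molecule is unlikely to stay with the DNA through a denaturing gel and dim only the product. The enzyme-free lanes would reveal any breakage that owed nothing to Fpg. Both arms contain 2% DMSO, so solvent cannot explain the gap either. I take it that fewer strands were cut.

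The age of the stock deserves more thought. A sulfur compound kept for a month in DMSO may partly oxidise, and products such as disulfides could attack the cysteines of a zinc finger, with only 0.2 mM DTT to protect them. Fresh compound, or more reductant, might therefore give a different answer. That would matter if the claim were that 2-thioxanthine itself inhibits Fpg, or that it does so by a particular mechanism. But the claim concerns the carry-over, and the test uses the same tube, on the same afternoon, at the same concentration and under the same conditions. Whatever is responsible would be in the plasmid digests too.

Can a short duplex stand in for a plasmid? The size of the effect could differ, since the enzyme must find its lesions among much more undamaged DNA, so I would not use these figures as a correction factor. Still, both substrates need the same active site and the same chemistry, and I see no reason to count on the plasmid escaping. Even partial inhibition would leave lesions uncut and make the treated samples look less oxidised than they are.

Testing fresh stock or extra DTT might explain the interference, but neither result would make these samples trustworthy under the planned conditions. As the reviewer, I would confidently accept the conclusion without further experiments, and agree that direct digestion should be dropped.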